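Can a test miss something that is there? Proteins with a GPI lipid anchor are recognized by their movement into a detergent layer. When they aggregate, some stay in the water and seem unanchored, probably because the lipid is buried. Unfolding them first corrects this. Any test that needs an exposed feature will undercount when that feature is covered.

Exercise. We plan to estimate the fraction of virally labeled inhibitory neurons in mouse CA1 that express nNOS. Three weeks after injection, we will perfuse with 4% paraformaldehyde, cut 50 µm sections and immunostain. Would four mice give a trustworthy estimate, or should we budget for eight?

Solution. Here too, detection needs an accessible feature, and hidden copies will score as absent. The antibody's site on nNOS corresponds to the lipid, and fixation probably does the burying. About half the somata detectable after light fixation may be missed. Eight mice would only make that underestimate more precise, and good targeting would look leaky.

Unlike the aggregates, this tissue is best protected beforehand. Fix briefly in 1% paraformaldehyde, avoiding 4% even for perfusion, and don't assume that a shorter 4% fix will do. Spend the first animals on a pilot, trying one, two and four hours of cold immersion beside a 4% comparison. Keep the shortest time that preserves structure and reporter, then set the group size from the variation between mice. Report the somatic percentage as a lower bound, since some cells stain only in their processes.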